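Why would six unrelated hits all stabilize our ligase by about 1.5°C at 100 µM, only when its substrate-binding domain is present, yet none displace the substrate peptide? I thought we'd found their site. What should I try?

My best bet is nonspecific sticking or a shared artifact, since unrelated hits rarely give identical shifts. Even a detergent can give a small, domain-dependent shift, probably by binding exposed hydrophobic surface.

- Run 100 µM CHAPS beside the hits on both constructs. Detergents raise or lower Tm depending on the protein, so check yours. If the patterns match, the melts can't establish a site.
- Check for a DMSO mismatch by running a solvent series and exactly matched references.
- Test for a common contaminant or aggregation using fresh powders, and add 0.01% Tween 20 in a dye-free assay.
- Check that unlabeled peptide displaces your probe, with protein near the probe's Kd. Weak binders may barely compete at 100 µM, so titrate as high as solubility allows.

The hits may bind outside the peptide groove, but nonspecific shifts can be dose-dependent too. Look for binding by ligand-observed NMR or SPR on the isolated domain, with and without saturating peptide. Require saturation with plausible stoichiometry by SPR or ITC, then locate the site by crystallography or protein NMR.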